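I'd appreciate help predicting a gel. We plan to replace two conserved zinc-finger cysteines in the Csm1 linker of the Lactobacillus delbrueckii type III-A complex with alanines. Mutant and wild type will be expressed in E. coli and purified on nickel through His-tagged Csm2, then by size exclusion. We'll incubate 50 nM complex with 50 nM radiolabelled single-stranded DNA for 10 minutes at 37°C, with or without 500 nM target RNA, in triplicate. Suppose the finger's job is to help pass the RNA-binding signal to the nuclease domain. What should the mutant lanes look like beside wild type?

I notice that alanine substitution is easiest to interpret for surface side chains, where the fold survives their removal. These cysteines bind zinc, so I wonder whether losing them could destabilise Csm1 or its assembly. With the tag on Csm2, nickel recovery alone would not prove that Csm1 is present. Still, this is a small local module in a large protein held by several contacts, and size exclusion should remove aggregates and loose subunits. To mimic a strong signalling defect, most of the purified complex would have to be defective, which seems less likely than local disruption. Normal Csm1 content on SDS-PAGE and retained target RNA cleavage would support assembly, although neither proves that the nuclease domain is intact.

The assay also relies on activation lasting long enough despite target cleavage. A tenfold RNA excess should allow clear wild-type cutting within ten minutes.

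If the finger relays the signal, I expect both lanes without RNA to show essentially intact DNA. With target RNA, wild type should lose much of its full-length band and give shorter products, while the mutant should retain a strong full-length band with faint or absent products, resembling its own no-RNA lane.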